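A test that needs two things to go right will miss samples in which only the interesting one does.

The enzyme AirID attaches biotin to nearby proteins, and such enzymes are commonly checked by looking for biotin on themselves. Unfused AirID shows none even when active, possibly because it offers no accessible lysines to label.

Likewise, cultured reporter cells can overlook α-synuclein seeds in mouse brain that is full of aggregates. The seeds must produce aggregates that build up in dividing cells, and slow growers possibly fall behind. In each case, a blank is ambiguous.

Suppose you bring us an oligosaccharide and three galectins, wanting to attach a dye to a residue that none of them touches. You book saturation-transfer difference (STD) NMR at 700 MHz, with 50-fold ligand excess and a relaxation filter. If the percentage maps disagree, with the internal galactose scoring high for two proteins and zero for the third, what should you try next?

Please don't settle for a probe for the third protein with its dye on that galactose. Just as the blot needs lysines and the cells apparently need speed, STD needs a resonance that survives binding. A contacting galactose can broaden out of sight even at this excess, probably through free–bound exchange. Your apparently vacant position could be central to recognition.

Unlike those biological assays, this one needs no replacement reporter, because the lost line is itself informative. Ask us for unfiltered off-resonance spectra of each mixture and a free-ligand spectrum under identical conditions. Compare every assigned signal's width and height. Wherever particular protons broaden severely only with protein, treat them as probably involved, discard that galectin's percentage map, and read the broadening alongside the surviving STD. Shortlist for dye attachment only residues that remain sharp and lack STD with all three proteins.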